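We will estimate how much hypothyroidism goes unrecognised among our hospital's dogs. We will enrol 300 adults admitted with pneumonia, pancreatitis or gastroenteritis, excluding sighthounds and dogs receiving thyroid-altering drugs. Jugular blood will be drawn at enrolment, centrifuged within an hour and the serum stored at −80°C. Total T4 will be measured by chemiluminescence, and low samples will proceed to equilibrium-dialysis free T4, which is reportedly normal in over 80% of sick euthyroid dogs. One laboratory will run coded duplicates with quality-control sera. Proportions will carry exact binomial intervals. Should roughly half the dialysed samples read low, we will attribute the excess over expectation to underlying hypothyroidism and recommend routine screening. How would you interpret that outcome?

Let's follow a sample from dog to result and ask what could lower its free T4. Prompt separation and storage at −80°C should preserve the hormone. Fatty acids released in lipaemic pancreatitis serum can displace T4 from its binding proteins, but that would tend to raise the free fraction. Dialysis avoids most binding-protein interference, and we have excluded the troublesome breeds and drugs. The low readings are therefore probably real.

The total T4 step, however, does more than save us dialysis costs. Acute illness suppresses the thyroid axis, and the dogs with the lowest total T4 tend to be the sickest, whose free T4 also falls. The figure of over 80% normal describes sick euthyroid dogs generally, so we cannot apply it to a subgroup chosen for already having low hormone. Results for that subgroup differ widely between studies, however, and some find free T4 still normal in nearly all such dogs.

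We can try rough, illustrative numbers with no hypothyroidism at all. Suppose 100 of our 300 dogs have low total T4, and 18%, or 54, have low free T4 through illness alone. Nearly all of those 54 would sit among the 100 we dialyse. About half our dialysed samples would read low, while 82% of the whole group still had normal free T4. Duplicates and exact intervals would not expose the mistaken expectation. A few dogs may truly be hypothyroid, but admission samples cannot reliably pick them out.

I would read this outcome as compatible with non-thyroidal illness, and I am confident that attributing the excess to hypothyroidism risks a large overestimate and needless lifelong treatment. The one change is to retest dogs with low results roughly six to eight weeks after recovery, without supplementation, using total T4, free T4 and TSH. We should base the prevalence estimate, and any screening recommendation, on persistent abnormalities with compatible clinical signs.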